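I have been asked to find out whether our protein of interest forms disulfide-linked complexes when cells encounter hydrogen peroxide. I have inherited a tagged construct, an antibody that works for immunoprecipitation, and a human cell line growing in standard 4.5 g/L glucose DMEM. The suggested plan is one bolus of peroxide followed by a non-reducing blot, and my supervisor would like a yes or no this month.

Would I believe a blank lane? These cells have plenty of glucose for making NADPH, so their reducing systems might undo disulfides as fast as peroxide creates them. For p53 in HEK293T cells, growth medium can make the difference between almost nothing and a diamide-sized signal. Treating in PBS would be convenient, but it doesn't recover those complexes. I need to change the culture beforehand.

I'll split the line into the current medium and 1 g/L glucose DMEM, then treat each in its own medium. Adaptation time isn't established, so I'll try one night and several days. Both arms need untreated dishes, in case low glucose itself causes oxidation, and about 200 µM diamide as a positive control.

I'll sample early, around 15 minutes, block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and lyse with 100 mM iodoacetamide. After immunoprecipitation, real complexes should collapse with reductant.

The evidence for this effect is narrow, and FOXO proteins respond even in high glucose. My answer must therefore cover both media.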